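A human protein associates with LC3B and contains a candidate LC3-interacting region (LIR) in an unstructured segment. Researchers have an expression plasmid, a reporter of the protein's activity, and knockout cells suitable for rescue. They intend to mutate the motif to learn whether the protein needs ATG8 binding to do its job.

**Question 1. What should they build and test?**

Make a short deletion alongside the usual double-alanine mutant, and test both against all six ATG8 paralogs before describing either as binding-deficient. Substituting the aromatic residue (0) and aliphatic residue (+3) can remove LC3B binding yet preserve most other ATG8 interactions and normal activity, falsely suggesting independence. Start the deletion at −1 and end at +8. Refine it using conservation and a bound-peptide model, sparing localization signals and folded domains. For a motif inside a fold, perturb the ATG8 proteins instead.

**Question 2. How should they establish loss of binding?**

Co-express each FLAG-tagged version, carrying no GFP itself, with GFP alone or GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 or GABARAPL2. Extract nuclei efficiently if the protein is nuclear. Capture GFP, then blot inputs and eluates for FLAG, GFP and endogenous p62, which verifies that the baits work. Also test wild type against LC3B F52A/L53A, where weaker binding supports LIR-type docking.

Divide recovered FLAG by its input and by recovered bait, then express this relative to wild type. Require a strong, reproducible reduction for every paralog that wild type binds, with unchanged abundance, localization and turnover. If binding remains, revisit the boundaries or seek another site. Prefer the double-alanine mutant if it passes, as it often will.

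**Question 3. What would show that function depends on binding?**

Activity should track binding when both mutants enter reporter and rescue assays. Because deletions can break other things, confirm unrelated activities, such as DNA binding for a transcription factor. Then deplete several paralogs individually. Losing a relevant one should lower wild-type activity and affect the deletion less.

These checks matter because support for the deletion comes from one protein, largely under overexpression. Flanking contacts are an unproven explanation, and the boundaries may not transfer.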